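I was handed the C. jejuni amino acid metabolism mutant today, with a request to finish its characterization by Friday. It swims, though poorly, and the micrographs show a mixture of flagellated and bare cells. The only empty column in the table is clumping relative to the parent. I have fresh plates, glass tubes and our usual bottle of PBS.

Some cells still have flagella, so any defect is probably partial, and the liquid I choose could decide whether I see it. Both PBS and plain Mueller-Hinton broth can make such a mutant look normal. I'll stand both strains at OD600 1.0 in Mueller-Hinton broth with 0.002% Tween-20 and compare the percentage fall in OD of the top layer at 24 hours. By 48 hours the gap could be gone. The evidence for this recipe is thin, so I'll run the other two liquids alongside it and report all three.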